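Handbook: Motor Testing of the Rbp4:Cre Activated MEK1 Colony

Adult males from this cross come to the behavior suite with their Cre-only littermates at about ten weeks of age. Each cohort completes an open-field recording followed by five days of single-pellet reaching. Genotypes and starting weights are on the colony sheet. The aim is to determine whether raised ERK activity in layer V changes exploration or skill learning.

1. Never ration these mice chronically. The driver also recombines in liver, which becomes enlarged, and ordinary mild restriction can be fatal.
2. Withdraw chow from every genotype 2-4 hours before reaching, starting with two, to motivate them with minimal deprivation.
3. Run one 5-minute session daily so that interest stays high, then return food.
4. Examine condition every day, since liver mass may hide wasting. For illness, end fasting and contact the veterinarian.
5. Record reduced open-field distance as possibly systemic, because liver disease can lower activity without any layer V defect.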